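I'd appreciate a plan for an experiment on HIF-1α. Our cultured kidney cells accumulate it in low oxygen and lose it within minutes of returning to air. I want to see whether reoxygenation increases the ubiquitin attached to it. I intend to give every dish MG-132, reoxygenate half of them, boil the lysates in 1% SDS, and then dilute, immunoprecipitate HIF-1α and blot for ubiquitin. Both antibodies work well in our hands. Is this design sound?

Yes, keep the MG-132. It can mislead in a search for binding partners, where it may weaken a noncovalent interaction while improving bait recovery. You are measuring covalently attached ubiquitin in boiled lysate, so there is no partner binding to preserve. The inhibitor saves exactly the molecules you want to see.

1. Pretreat all dishes with 10 µM MG-132 for about an hour, keeping oxygen low.
2. Return half to air for a short, fixed interval, leaving the drug present.
3. Lyse in 1% SDS with protease inhibitors and fresh N-ethylmaleimide to block deubiquitinases, and boil promptly. Lyse the hypoxic dishes before they meet air.
4. Dilute tenfold in buffer containing nonionic detergent, clear the lysates, and immunoprecipitate HIF-1α. Include control IgG with reoxygenated lysate.
5. Blot for ubiquitin and HIF-1α. Divide the background-subtracted ubiquitin smear by the precipitated HIF-1α signal.

A reproducibly higher ratio after reoxygenation, with a clean IgG lane, supports increased ubiquitination of HIF-1α.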